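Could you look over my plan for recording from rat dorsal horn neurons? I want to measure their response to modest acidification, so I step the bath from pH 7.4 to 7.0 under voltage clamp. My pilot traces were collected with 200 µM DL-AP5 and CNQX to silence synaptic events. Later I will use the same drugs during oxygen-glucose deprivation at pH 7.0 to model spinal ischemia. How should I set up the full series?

Replace the DL-AP5 first. Its L-isomer directly potentiates acid-sensing ion channel 1a (ASIC1a) near pH 7.0, as do glutamate, aspartate, NMDA and AMPA. Your pilot currents may therefore be inflated, and you cannot assume that a lower dose would be inert.

1. Put 50 µM D-AP5 and 10 µM NBQX in every recording solution. Add 10 µM LY341495 if metabotropic receptors matter. Avoid substituting CGS19755, which also blocks glutamate's potentiation of ASIC1a.

2. Adjust pH after adding drugs, matching corresponding solutions within 0.02 units. An error of 0.1 unit can imitate the entire effect.

3. If you want to keep CNQX, test it first, ideally in cells expressing ASIC1a without glutamate receptors. Apply steps from pH 7.4 to 7.0 more than a minute apart, comparing drug and vehicle with and without glutamate. Testing at pH 6.0 would falsely reassure you, because the peak is already saturated.

4. Confirm that ASIC blockade abolishes your neuronal current.

5. For the ischemia model, run four groups: vehicle, D-AP5, the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL, and both drugs. If D-AP5 protects only when ASIC1a is inhibited, an NMDA receptor contribution was probably masked.

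6. Assay glutamate in the medium from each group, including any given the full cocktail. Even blockers with no direct action on ASIC1a can raise glutamate severalfold during deprivation and worsen ASIC-dependent death. This makes the ASIC control essential even after you change isomer.

If you find that DL-AP5 fails to protect, report just that, and test each isomer before judging NMDA receptor involvement. The evidence is limited and comes from mouse neurons and transfected cells, and cancellation of protection by L-AP5 has not been shown directly. Applying the two isomers separately to the same neuron will tell you whether the potentiation carries over to your rat preparation.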